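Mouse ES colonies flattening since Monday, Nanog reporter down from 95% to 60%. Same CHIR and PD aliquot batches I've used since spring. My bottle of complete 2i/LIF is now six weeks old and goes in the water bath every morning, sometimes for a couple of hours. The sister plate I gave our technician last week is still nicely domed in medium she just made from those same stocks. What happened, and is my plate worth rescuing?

Your bottle of medium has almost certainly gone off. Six weeks of storage with daily warming degrades LIF and other labile components, and the healthy sister plate in fresh medium clears your stocks and the line. The plate is probably recoverable, but I'd take a split from your technician, which is quicker and avoids selecting for odd survivors.

If you need to keep yours:

1. Discard the bottle and feed today with fresh medium containing your usual concentrations, typically 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF.
2. After a day or two, dissociate to single cells and replate at your normal density, or pick domed colonies. Differentiated cells generally fare poorly in 2i and should drop out.
3. Recheck the reporter alongside the sister culture after two or three passages. If it isn't back above about 90%, discard the plate and test for mycoplasma before carrying on with the sister or a fresh vial.

Don't use the rescued cells for injection or banking, and treat this week's experiments as suspect.

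From now on, make only one to two weeks' worth of complete medium, keep it dark at 4°C, and warm just the day's volume for about ten minutes.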